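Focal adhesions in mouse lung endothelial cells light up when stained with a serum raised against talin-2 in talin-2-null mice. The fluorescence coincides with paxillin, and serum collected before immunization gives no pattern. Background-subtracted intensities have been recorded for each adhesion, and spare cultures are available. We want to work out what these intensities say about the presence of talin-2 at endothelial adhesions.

Measure talin-2 and its paralog talin-1 in these exact cells first, blotting them beside mouse heart with purified standards that bracket the signals. The reason follows from how fluorescence accumulates.

Let T and P be the abundances of talin-2 and talin-1. With linear binding, talin-2 contributes kT, where k is signal per unit protein. Talin-1 contributes krP, where r is its relative reactivity. The total is S = k(T + rP), so the target's share is T/(T + rP).

Reading S as talin-2 assumes that rP is negligible. We cannot set r to zero merely because the immunized mice expressed talin-1, since tolerance can fail. Pre-immune serum says nothing about antibodies induced later, and paxillin accompanies both talins. For any positive rP, the share approaches zero with T, although adhesions remain labeled.

Blots do not establish r in fixed cells, so remove each term genetically. Stain wild-type cells alongside knockouts or verified knockdowns of each talin, under identical conditions. Signal surviving at T = 0 is not talin-2. Until then, claim only that the serum labels adhesions.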